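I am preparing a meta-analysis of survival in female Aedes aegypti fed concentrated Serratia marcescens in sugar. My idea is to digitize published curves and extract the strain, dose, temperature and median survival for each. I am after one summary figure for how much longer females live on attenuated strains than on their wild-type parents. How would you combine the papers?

Most people would begin by averaging the mutant-minus-wild-type differences, trusting that husbandry cancels within each paper. Access to water need not cancel. Females on dense S. marcescens live longer with a separate drink, and a mutant can gain close to two weeks where its parent gains a few days. Your average could partly reflect how many laboratories supplied water.

First, code each experiment as having separate water, having only the suspension, or not saying. Write to the authors in the last category, because silence does not mean water was absent.

Next, calculate strain differences only between groups housed alike, and pool them within each water category, keeping strains and doses identifiable.

Then seek experiments that ran every group, including sucrose controls, both ways. These isolate the influence of water, whereas comparisons across laboratories mix it with other differences. You need them because the larger gain is documented for a single isolate's mutant, and others may differ.

Publish two summary estimates, one with water and one without, and list the unresolved papers apart from both.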